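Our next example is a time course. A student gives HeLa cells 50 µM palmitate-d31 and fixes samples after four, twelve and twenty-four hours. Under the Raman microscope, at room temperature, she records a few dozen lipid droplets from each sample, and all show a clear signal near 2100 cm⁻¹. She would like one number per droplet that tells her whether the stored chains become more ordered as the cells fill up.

That signal comes from C–D bonds along the stored chains, and it sharpens and slides to lower wavenumber as they straighten. After a day of palmitate, droplets can be more ordered than fluid lipid.

What can she compare them with? Blends of labeled palmitic acid and oleic acid sound sensible, and their band does vary with ratio. Yet adjusting that ratio fails to deliver the droplets' shape, probably because the acids separate once palmitic acid is plentiful.

She should dry down two phospholipids instead, with zero to eight parts DOPC per part DPPC-d62. This covers almost the entire cellular range. After checking that the spots are uniform and overlay her droplets, she interpolates their normalized spectra and fits each droplet, allowing for background and a linear baseline. The best-fitting ratio is her number, and it describes order alone.

Her late droplets should resemble nearly pure DPPC-d62. Any that peak at still lower wavenumber must be reported as off the scale. Because the match rests mostly on visual comparison, her replicates must decide how close is close enough.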